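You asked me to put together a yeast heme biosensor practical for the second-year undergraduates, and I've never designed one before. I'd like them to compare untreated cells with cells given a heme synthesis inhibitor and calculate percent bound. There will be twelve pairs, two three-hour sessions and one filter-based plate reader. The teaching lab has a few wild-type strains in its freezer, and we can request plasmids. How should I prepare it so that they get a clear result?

I'd use BY4741 carrying HS1-M7A, with succinylacetone as the inhibitor, and grow all the cultures yourself. The strain matters because BY4741 has a defective HAP1 gene, which raises free heme and leaves M7A partly bound. With functional HAP1, as in W303, M7A is often nearly empty already, so students could see no inhibitor effect. If that's all you have, the high-affinity HS1 should work better. Request both sensors and empty vector with a marker that matches your strain, and give ade2 strains extra adenine to limit autofluorescence. Check that the reader has filters near 485/520 nm for green and 580/620 nm for red (excitation/emission).

Grow cells for about 15 hours in selective SC at 30 °C to an OD near 1, with 0, 50 and 500 µM inhibitor. The top dose defines 0% bound, so the intermediate dose gives students a real unknown. For 100% bound, incubate untreated cells with 100 µg/mL digitonin, 50 µM hemin and 1 mM fresh ascorbate for 30 minutes, then wash well.

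In session one, pairs wash cells, resuspend them in PBS at about OD 3, and load 200 µL triplicates of those four samples plus empty vector into black plates. Four pairs per plate means only three staggered reads, all at the same gain. In session two, they subtract background, calculate green/red (R) and pool results. Percent bound is 100 × (Rmax − R)/(Rmax − Rmin), where Rmax is the depleted ratio and Rmin the saturated one.

Rehearse everything a month ahead with both sensors, keeping the one that best separates untreated from depleted cells. Adjust the intermediate dose until it falls clearly between them, and keep those data as a backup. If saturation proves unreliable, use HS1 as an approximate fully bound reference, but only in a hap1-defective strain, since it is only partly bound in W303.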